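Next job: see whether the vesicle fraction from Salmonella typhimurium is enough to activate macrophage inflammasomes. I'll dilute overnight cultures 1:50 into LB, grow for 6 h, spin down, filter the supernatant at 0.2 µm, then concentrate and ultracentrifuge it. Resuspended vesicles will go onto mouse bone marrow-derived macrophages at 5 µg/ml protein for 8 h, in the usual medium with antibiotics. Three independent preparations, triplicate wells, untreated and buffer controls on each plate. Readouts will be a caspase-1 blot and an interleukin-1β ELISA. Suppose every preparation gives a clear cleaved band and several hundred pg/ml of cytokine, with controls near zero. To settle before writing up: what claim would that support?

The cleaved band reports caspase-1 processing, and the ELISA reports released IL-1β. I'd expect LPS priming alone to give mostly intracellular precursor, and although dying cells can leak some of that into an ELISA, leakage would not explain clear caspase-1 cleavage.

Could surviving Salmonella produce both signals? They would have to escape the spin and a 0.2 µm filter, then reach appreciable numbers in antibiotic-containing medium. An intact filter removes these rods by many orders of magnitude, and a few stragglers could hardly generate hundreds of pg/ml in 8 h. Repeated failure across three preparations is very unlikely, and plating an aliquot would document sterility.

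I also ask what I'd see if the vesicles themselves were inert. Flagellar fragments and other large complexes can pellet alongside them and could contribute substantially. That matters for naming the active component, but they belong to the fraction whose sufficiency is being tested.

The result would support the claim that the cell-free, vesicle-containing fraction of S. typhimurium supernatant, at 5 µg/ml for 8 h, is sufficient to trigger inflammasome activation in mouse marrow macrophages, shown by caspase-1 cleavage and IL-1β release without separate priming or infection. It would not identify the ligand, the sensor or the vesicles themselves as the carrier.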